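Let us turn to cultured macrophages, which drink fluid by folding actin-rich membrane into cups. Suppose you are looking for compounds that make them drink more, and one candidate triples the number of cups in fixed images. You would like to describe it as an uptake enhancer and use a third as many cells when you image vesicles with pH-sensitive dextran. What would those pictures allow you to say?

A fixed image accumulates cups according to both how often they form and how long they last. It cannot tell you how many finish. In intact Hydra, gadolinium can markedly increase cups without detectably increasing vesicles labeled by a short pH-sensitive dextran pulse. Those cups may fail to close, or the dye may miss their vesicles. Your macrophages may behave differently, so test them. Pulse treated and control cells with dextran, wash, and count vesicles per cell. Until that shows a repeatable gain, claim only more cups, and size both groups from the control vesicle yield.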